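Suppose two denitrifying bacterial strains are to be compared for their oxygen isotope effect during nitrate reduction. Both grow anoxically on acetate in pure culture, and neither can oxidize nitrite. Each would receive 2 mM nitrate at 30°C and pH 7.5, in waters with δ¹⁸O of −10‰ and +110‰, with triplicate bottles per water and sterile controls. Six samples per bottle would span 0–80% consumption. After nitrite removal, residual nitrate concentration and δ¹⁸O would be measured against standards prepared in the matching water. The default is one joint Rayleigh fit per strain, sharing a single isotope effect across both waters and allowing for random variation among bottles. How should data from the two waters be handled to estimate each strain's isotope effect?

A shared isotope effect is justified if residual nitrate changes only by one-way consumption, with no oxygen entering from water. The possible entry points can be followed from bottle to measurement.

Dissolved nitrate exchanges oxygen with water negligibly at pH 7.5 and 30°C, and the sterile controls would reveal any abiotic drift. Nitrate that enters a cell and leaks back out unreduced keeps its original atoms. Such transport can alter the expressed isotope effect, but it does so equally in both waters.

Reduction then produces nitrite, which does exchange oxygen with water. If that nitrite returned to nitrate, the 120‰ contrast would drive the two trajectories apart and a common slope would be misleading. However, neither strain can oxidize nitrite, the pure cultures contain no other organism that could, and anoxia excludes oxidation by O₂. Exchange in nitrite and later intermediates therefore stays downstream of the measured pool.

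At analysis, leftover nitrite could carry the water signal into the result, especially at 80% consumption, but it is removed first. Water oxygen incorporated during conversion of nitrate to the measured gas affects samples and standards alike, so calibration in matching water corrects for it.

The water could still matter if its labelling changed the reduction kinetics. Yet the enrichment raises ¹⁸O only from about 0.20% to 0.22% of the oxygen atoms, far too little to affect the enzyme or the cells.

Both waters are therefore expected to give the same slope of ln(1 + δ¹⁸O) against ln f, where δ is expressed as a fraction and f is the proportion of nitrate remaining. That slope is the isotope effect, negative for normal fractionation, and the bottle term accounts for repeated sampling. The data should be pooled as planned, in one joint Rayleigh fit per strain with a single isotope effect and random variation among the six bottles.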